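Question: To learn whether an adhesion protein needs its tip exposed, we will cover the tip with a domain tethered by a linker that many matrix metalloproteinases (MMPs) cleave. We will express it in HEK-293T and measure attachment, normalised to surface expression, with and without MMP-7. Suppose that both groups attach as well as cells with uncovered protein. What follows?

Model answer: Unequal expression is the usual objection, but normalisation answers it.

The contrast depends on the experimenter being the only supplier of the treatment. If the surroundings already provide enough, both groups respond alike. Wheat unable to store surplus zinc sets no grain with or without added zinc, because compost alone poisons its flowers.

Our cells may similarly have removed the cover, so calling the tip dispensable would be premature.

HEK-293T makes MMP-2, -11, -15, -16 and -17 and can unmask such proteins almost entirely. Since reports are mixed, check by tagging the cover and blotting undigested samples. Tag loss and a smaller protein indicate early cutting. If they appear, repeat in cells with all five genes deleted, which can give complete masking. Do not rely on the inhibitor marimastat, which leaves residual activity.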